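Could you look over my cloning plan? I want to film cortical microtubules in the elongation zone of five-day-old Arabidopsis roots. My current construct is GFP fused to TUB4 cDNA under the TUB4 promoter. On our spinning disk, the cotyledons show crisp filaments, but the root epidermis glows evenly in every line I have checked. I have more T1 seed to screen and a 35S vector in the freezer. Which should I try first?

The telling detail is that the same seedlings have filaments in their cotyledons and diffuse fluorescence in their roots. The fusion is being made and can assemble, but wild-type GFP-TUB4 incorporates poorly into root microtubules. This recurs across independent insertions, so more screening is unlikely to help. Driving it from 35S reduces seedling growth and survival.

Change threonine 166 to alanine instead, which strongly promotes incorporation in roots. The microtubule-destabilizing kinase NEK6 phosphorylates this residue in vitro. Escape from phosphorylation probably explains the benefit, although that is unproven in plants.

1. Keep the native promoter, using about 1.5 kb upstream of the start codon.
2. Keep GFP at the N-terminus of the full-length cDNA. You need no introns or special linker.
3. Introduce T166A, counting from tubulin's own initiator methionine, and verify it by sequencing. Other phosphosite changes will not do: T166D behaves like wild type, while S314D and T366D push the fusion into the cytoplasm.
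4. Examine about ten independent lines in the elongation zone itself, alongside your current reporter. Choose those with distinct filaments over a low background.
5. Draw a line across each cell and divide the number of filaments crossing it by its length. Check that intensity peaks coincide with an independent microtubule label. Antibody staining will also reveal whether diffuse cells contain microtubules.
6. Compare root elongation, skewing and cell-file twisting with untransformed seedlings. Native-promoter T166A lines reportedly grow normally, but that observation is qualitative.

Normal dynamics have not been established, so compare against an independent marker before taking catastrophe or shrinkage rates from your films. If you later study NEK6 or tubulin phosphorylation, avoid relying on this reporter alone, because it lacks a candidate regulatory site.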